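Glance at an extract of kidney cells lacking the protein Rac1, and you might declare their contraction regulator, RhoA, perfectly normal. Yet it is overactive in G2, the phase just before division. Cells in other phases fill most of the dish and drown out the excess. A quiet total, you see, can contain a very busy part.

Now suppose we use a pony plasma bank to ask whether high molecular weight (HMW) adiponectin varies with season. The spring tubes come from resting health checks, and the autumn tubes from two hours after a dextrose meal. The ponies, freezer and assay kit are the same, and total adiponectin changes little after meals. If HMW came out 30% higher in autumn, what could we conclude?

Notice that our reassurance concerns a whole, while our question concerns one piece. A piece can move a long way when the rest dilutes or offsets it. Total adiponectin is our mixed dish, and HMW, the hormone's largest form, is our G2 population.

That comparison only tells us where to look. The direction is a fact you have to learn: in horses and ponies, an in-feed glucose test raises HMW by roughly 20–50% within two hours, while the total appears steady. Nobody knows why. Our whole autumn increase could therefore be breakfast.

So we cannot separate season from sampling, because post-test values aren't comparable with resting ones. Nor can we subtract a standard amount, since about a third of animals show no rise. Go back to the freezer and assay autumn plasma drawn before the meal. If there is none, sample again in each season, withholding hay and concentrates for at least three hours and drawing before any glucose is offered.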